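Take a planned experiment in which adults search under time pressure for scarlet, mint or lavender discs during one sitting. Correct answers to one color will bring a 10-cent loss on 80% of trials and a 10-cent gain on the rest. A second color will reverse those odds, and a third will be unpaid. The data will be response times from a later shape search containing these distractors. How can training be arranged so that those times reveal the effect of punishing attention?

A distractor arrives at the test with two histories: practice as a target, and the consequences of finding it. As a working model, write

response time = baseline + practice effect + payoff effect.

The last term represents punishment only if finding the color pays less than missing it. Finding averages 0.2 × 10 − 0.8 × 10 = −6 cents. Any miss fine above 6 cents, however useful it seems for motivation, therefore turns punishment into reward. Make misses free, and mark them with an error tone or "Too Slow". Under those conditions, people in one session of speeded color search at 10-cent stakes answer around two in three loss trials correctly, weakening late.

To balance practice, always display the color with the fewest correct answers, randomizing ties. Then subtract the trained neutral color's test time. In this task, the subtraction leaves roughly 15 to 20 ms for gain and no extra slowing for loss.

Weak learning is one possible reason for that absence. Pilot the complete training, follow each person's accuracy and timeouts across colors and blocks, and ask which color was costly. Proceed when responding lasts and either source shows learning.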